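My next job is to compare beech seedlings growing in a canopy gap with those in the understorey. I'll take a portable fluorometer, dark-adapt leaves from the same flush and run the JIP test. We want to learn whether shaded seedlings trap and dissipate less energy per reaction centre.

What would lower shade values actually mean? The equations treat photosystem II units as though they never pass excitation to one another. In the orchid Phalaenopsis 'Edessa', dim growth-room light can raise estimated connectivity by about half, and lower trapping can become higher trapping after correction. Nobody can promise me that carries over to beech outdoors, but my own traces will show whether it matters.

I'll need F50, F100 and F300 (times in microseconds), FJ at 2 ms and the maximum, Fm. The observed early rise is W = (F100 − F50)/(FJ − F50), against an unconnected expectation of WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5). Taking VJ = (FJ − F50)/(Fm − F50), I get C = (WE − W)/[VJ × W × (1 − WE)]. Then I'll scale each leaf's fluxes by its own 1 + C and repeat my statistics unchanged.

Sun and shade leaves differ optically, which might itself alter curvature, so I won't discard the originals. If the sites have similar multipliers and the verdicts match, the ordinary analysis stands. Failing that, I'll show both, build on what agrees and describe whatever shifts as dependent on the connectivity model.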